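When you add up things that behave differently, a big change in one can disappear. A crawling nematode bends both to undulate and to turn. As one motion strengthens, the other tends to fade, so total bending can look constant while the animal changes its gait considerably.

Or give a plant a virus resistance gene. Its leaves may stay much greener, yet curl as badly as ever. On a single severity scale the curling dominates, and you underrate the gene. Both numbers conceal their ingredients.

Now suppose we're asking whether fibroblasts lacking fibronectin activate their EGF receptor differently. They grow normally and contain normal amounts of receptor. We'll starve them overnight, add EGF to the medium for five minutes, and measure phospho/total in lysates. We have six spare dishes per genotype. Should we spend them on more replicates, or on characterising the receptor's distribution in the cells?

What's inside that total? There is internal receptor, which, like the curling, gets counted without responding. And there is surface receptor, whose abundance and activation could trade off like undulation and turning. More replicates might just give you a very precise "no difference".

Losing a matrix protein can shift surface receptor without altering the total in muscle cultures. In these fibroblasts it's only a suspicion, in either direction, so take the second option. Leave the spare dishes unstimulated, tag them with biotin that can't cross membranes, capture the tagged proteins, and blot for receptor against a stable surface control. Scale to wild type, divide phospho/total by the surface value, and show phosphorylation both overall and per surface receptor.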